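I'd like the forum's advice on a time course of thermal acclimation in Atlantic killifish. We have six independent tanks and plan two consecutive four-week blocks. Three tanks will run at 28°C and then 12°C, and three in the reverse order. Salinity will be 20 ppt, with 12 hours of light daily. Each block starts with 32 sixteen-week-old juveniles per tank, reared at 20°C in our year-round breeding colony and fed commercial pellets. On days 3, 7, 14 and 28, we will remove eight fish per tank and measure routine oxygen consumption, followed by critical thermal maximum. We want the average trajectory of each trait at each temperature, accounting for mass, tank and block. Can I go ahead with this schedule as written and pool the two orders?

Could the first temperature carry over into the second block through the fish? I don't see how. Four samplings of eight remove 4 × 8 = 32 fish, so each block starts with new animals of the same age and rearing temperature. No fish is tested again after heat challenge, and respirometry comes first.

Could a cohort difference masquerade as temperature? Both temperatures run in both blocks, and every tank receives both, so I can separate additive cohort and tank effects from treatment.

Does falling density matter? It changes with sampling day, so the trajectories describe fish under this removal schedule, but the schedule is identical at both temperatures.

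What, then, does persist between blocks? The tanks and, if they recirculate, their biofilters. A filter that has spent its last fortnight supporting eight cold, lightly feeding fish must suddenly support 32 warm, hungry ones. Warming speeds the existing nitrifiers, but their population takes time to grow. In the reverse order, chilling slows the filter just as stocking rises, although the fish also excrete less. I therefore see a risk of a transient ammonia or nitrite rise that differs by order.

Would that affect the result? Chloride at 20 ppt largely protects against nitrite, and killifish are hardy, but sublethal ammonia could still shift oxygen consumption or thermal tolerance on days 3 and 7. Its disappearance could resemble acclimation, and a simple block term would not remove it.

So would I go ahead? Yes, I would keep the schedule and pool the orders, fitting temperature by day with mass, block, tank and tank-within-block effects. My one precaution is to measure ammonia daily through the first two weeks of each block, holding it low with matched water changes. With that controlled, I am fairly confident the orders will agree, although three tanks per order could reveal only a large discrepancy.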